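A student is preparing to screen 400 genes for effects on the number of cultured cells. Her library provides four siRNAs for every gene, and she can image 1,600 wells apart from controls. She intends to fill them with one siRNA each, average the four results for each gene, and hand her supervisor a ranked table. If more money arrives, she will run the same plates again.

Question 1. How could she obtain a comparable table more cheaply?

She can transfect each gene's four siRNAs as an equal mixture, holding the total at a single siRNA's dose, for instance 20 nM. One replicate then needs 400 wells, so two independent replicates use only half her allowance and let her spot failed plates. Such pools can score genes at least as reproducibly as the mean of separate wells, possibly because every member attacks the target while its own off-target activity is weakened by dilution. She loses the results for individual sequences, but her table does not require them.

Question 2. How should she score the genes, and what deserves any wells left over?

She first takes y = log2(count + 1). From the library wells on each plate, she finds the median of y and its median absolute deviation, MAD, and computes z = (y − median)/(1.4826 × MAD). This is reasonable if most genes barely affect the count. She averages each gene's two z values and ranks the averages.

Leftover wells, and any new money, should go to different siRNAs, tested one per well against the best candidates first. Her main source of error is the set of unintended transcripts that each sequence silences. A pool that kills cells this way will do so on every rerun, so even perfect duplicates cannot establish that the intended gene is responsible.

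Question 3. Can she assume that mixtures will work as well in her cells?

She cannot. The evidence is narrow, findings vary between laboratories, and reproducibility is not proof of accuracy. She should screen some genes both ways with the same number of replicates, then correlate each format's scores with a reference averaged from another vendor's independent siRNAs. Both correlations will probably be low. She should bootstrap over genes to assess the gap and abandon pools only if singles are convincingly better.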